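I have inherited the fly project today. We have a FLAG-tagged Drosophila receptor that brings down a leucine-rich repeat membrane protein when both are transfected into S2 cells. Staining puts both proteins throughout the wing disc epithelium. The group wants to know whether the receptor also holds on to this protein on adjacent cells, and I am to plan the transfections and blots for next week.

The standard move would be to mix receptor-only cells with partner-only cells, but that takes away something every disc cell has, which is partner in the same membrane as the receptor. If the receptor needs that copy to engage a neighbour, I would get a blank lane and wrongly call the complex confined to one cell. Neither repeats nor crosslinker would replace the missing protein.

So my essential sample has both proteins on the receptor side, and I need to tell whose partner I have caught. I will make V5 and Myc versions, placing the tags in the cytoplasmic tail clear of binding motifs. The Myc version must never go into receptor cells. I should also check whether our S2 cells make the partner themselves.

I need four co-cultures:

1. Receptor cells with Myc-partner cells will test the simple arrangement.
2. Receptor plus V5-partner cells with Myc-partner cells will test the arrangement resembling the disc.
3. V5-partner cells with Myc-partner cells will reveal sticking to the beads.
4. Receptor plus V5-partner cells with empty-vector cells will reveal antibody cross-reaction.

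Keeping receptor and Myc-partner levels comparable, I will combine the cells a day after transfection and try two days of contact. I will also grow and lyse the two halves of culture 2 apart, then pool them to measure binding after lysis.

After the FLAG precipitation, I will probe inputs and eluates for all three tags. V5 could come from either arrangement, so my measure is Myc divided by recovered FLAG. It has to exceed culture 4 and the pooled lysates, with culture 3 clean.

A signal only in culture 2 supports a requirement for partner beside the receptor, though not direct binding or a role in the fly. Signals in 1 and 2 make added partner unnecessary. Two blanks mean only that I detected nothing under these conditions. Evidence for such requirements is slim, so I need both cultures to find out.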